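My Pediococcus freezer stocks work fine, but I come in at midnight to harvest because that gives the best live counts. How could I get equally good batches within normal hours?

Move the inoculation so that the same culture age falls in working hours. If you now start at 9 am and harvest at midnight, start at 6 pm and harvest at 9 am, keeping everything else the same. Your midnight peak is probably early stationary phase, before acid starts killing the cells.

If the run is too short to span the night, reduce the inoculum. Each tenfold reduction adds about 3.3 doublings, or three to five hours at a doubling time of 60 to 90 minutes. Growing about 5 °C cooler also delays the peak and usually slows the decline. A programmable incubator that keeps the inoculated medium chilled until a set time is another good option.

To find the setting, inoculate three bottles late one afternoon with your usual amount, a tenth and a hundredth. Measure pH, OD and CFU every two hours the next day, and pick the one that matches your midnight counts at a convenient time. Note its pH as your harvest cue, and use single-use aliquots of one freezer batch to keep the lag consistent.

If the window is still narrow, cut glucose to about 1% and add 100 mM MES at pH 6.5 to limit acid damage. Before switching for good, compare counts after any freezing or drying, since growth conditions affect that survival too.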